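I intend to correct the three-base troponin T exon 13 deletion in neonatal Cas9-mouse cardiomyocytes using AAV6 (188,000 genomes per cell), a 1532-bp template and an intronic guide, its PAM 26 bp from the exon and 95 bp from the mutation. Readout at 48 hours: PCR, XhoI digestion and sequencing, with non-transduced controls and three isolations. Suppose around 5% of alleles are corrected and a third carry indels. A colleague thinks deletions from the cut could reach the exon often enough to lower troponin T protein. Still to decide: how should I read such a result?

Read it as modest correction, about one allele in twenty, with mostly small intronic indels that are unlikely to lower troponin T appreciably at 48 hours.

Cas9 cuts 3 bp from the PAM, so the break lies roughly 23–29 bp from the exon, depending on orientation. Most repair products gain or lose only a few bases, and only the tail of longer deletions would reach the exon or its splice junction. As a rough, generous estimate, if one indel in five damaged the exon or nearby splicing signals, that would affect about 7% of alleles, usually in cells that retain another working copy.

Timing shrinks the effect further. The virus needs part of the 48 hours to express the guide, and troponin T already in sarcomeres turns over across several days. Any fall should be a few percent at most, below what a western blot resolves.

The planned sequencing will show the deletion lengths. Report correction from reads with the three bases restored, supported by XhoI digestion, and list indels separately for each isolation.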